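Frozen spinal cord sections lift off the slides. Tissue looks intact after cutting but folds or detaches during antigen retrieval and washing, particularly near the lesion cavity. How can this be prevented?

The likeliest cause is weak adhesion from too little drying. Use fresh, positively charged slides and dry sections for one to two hours at room temperature, or 30 to 60 minutes at 37°C, before freezing. Dry them again for 30 minutes after storage. If the antigens tolerate it, ten minutes in 4% paraformaldehyde on the slide also helps.

Next is harsh retrieval. Many antibodies need none on frozen tissue, so try omitting it. Otherwise, replace boiling with citrate at pH 6 and 70 to 80°C for 20 to 30 minutes, and let the slides cool in the buffer. Alkaline buffers lift sections more readily. Wash in jars without shaking, and never pipette onto the tissue.

Finally, the cavity rim has little support. Cryoprotect fixed cords in 30% sucrose until they sink, then soak in equal parts sucrose solution and OCT before embedding. Cut at 10 to 20 µm and mount flat, since trapped air starts the lifting.

To find the cause, run spare adjacent sections with usual or longer drying, each with and without retrieval, and inspect after every step. If they still detach, try chrome alum gelatin slides with little or no heat, or embed in gelatin and stain 30 to 40 µm sections free floating.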